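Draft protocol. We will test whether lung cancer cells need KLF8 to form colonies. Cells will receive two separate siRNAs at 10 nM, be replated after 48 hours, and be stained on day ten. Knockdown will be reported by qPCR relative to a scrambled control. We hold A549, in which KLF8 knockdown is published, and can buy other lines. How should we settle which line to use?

Comments. The only evidence offered for any line is that someone has used it before, and the planned validation is a ratio. A removal experiment needs something to remove. Precedent can greatly overstate how much is there, and a ratio won't expose the shortfall, because the control becomes one however faint it is.

Here the precedent points to a poor choice. Public RNA-seq puts KLF8 in untreated A549 below about half a part per million. Unchanged colony counts could be misread as showing that KLF8 is dispensable, while a drop would probably be off-target. Make clear expression a condition for starting, as follows.

1. For each candidate line, collect untreated or vehicle controls from several RNA-seq studies unrelated to KLF8.
2. Divide KLF8 by the protein-coding total and multiply by 1,000,000. Set aside lines consistently below one, provided that the modestly expressed housekeeping gene TBP is well detected.
3. Test your A549 and the remaining candidates by intron-spanning qPCR, with positive, no-reverse-transcriptase and no-template controls. A raw Ct in the mid-thirties, or roughly five or more cycles behind TBP, is a warning.
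4. Confirm protein with an antibody validated on positive and negative lysates, and schedule transfections only in a line that passes.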